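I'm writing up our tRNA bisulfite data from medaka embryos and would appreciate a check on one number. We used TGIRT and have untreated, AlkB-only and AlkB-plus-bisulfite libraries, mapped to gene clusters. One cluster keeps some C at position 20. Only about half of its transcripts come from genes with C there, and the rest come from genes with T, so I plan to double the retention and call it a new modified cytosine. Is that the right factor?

Please hold off on both the doubling and the phrase "modified cytosine". Doubling assumes that the T genes contribute only T reads. Their U20 may well be acp3U, however, which persists through AlkB treatment and often comes out as C with TGIRT. You could be doubling an artefact.

Start with your AlkB-only data. Split the cluster using distinguishing bases away from position 20, because splitting on that base hides the very errors you need to count. Recheck your "half" this way and call it f. Next, find the proportion of U20 transcripts reading as C and call it e. With no methylation at all, you should expect retention near (1−f)·e. If the members won't separate, see whether U20-only clusters show mismatches that survive AlkB.

Then examine the bisulfite reads. Keep the claim only if those independently traced to C20 genes retain C, or the pooled value is clearly above your expectation. Failing that, write: "The signal probably arises from miscopying of a modified uridine, possibly acp3U, and was not scored as m5C."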